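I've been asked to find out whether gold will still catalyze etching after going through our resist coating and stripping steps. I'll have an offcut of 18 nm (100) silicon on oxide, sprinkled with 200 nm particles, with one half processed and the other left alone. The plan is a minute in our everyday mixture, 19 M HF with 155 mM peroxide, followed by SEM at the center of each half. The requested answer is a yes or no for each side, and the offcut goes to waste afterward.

Does the mixture need changing? With gold this size on a film this thin, 155 mM peroxide makes particles wander sideways and carve fine slits, sometimes micrometers long, despite all that HF. If anyone wanted round nanopores from this piece, I would drop to about 20 mM peroxide and leave the HF where it is.

But all I owe is a yes or no for each half. A particle that carves a slit has plainly catalyzed etching, so it answers the question. I'm also looking at the middle of each half, far beyond the reach of particles straying over the boundary. Nothing will be built from the offcut, so its openings can be any shape.

I'll tape the back and etch for the planned minute with full HF protection, remembering that even a little on the skin can kill. After rinsing and drying, I'll image the untreated side first as my control, then the processed side. Any slit or pore counts as a yes. I'm going ahead with the everyday mixture.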